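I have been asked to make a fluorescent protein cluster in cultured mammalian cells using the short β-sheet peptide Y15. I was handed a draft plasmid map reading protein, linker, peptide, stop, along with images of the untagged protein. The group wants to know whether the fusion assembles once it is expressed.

I should change that map first, because Y15 can assemble weakly at the very C-terminus. I'll move it to the N-terminus, ahead of a glycine linker, or add an HA epitope after it. The evidence is limited, so I'll test both against the draft at similar expression.

I also can't rely on spots, which seem to require a cargo that oligomerizes. A monomer could cluster and still look smooth. I'll measure fluorescence anisotropy and take a drop below the untagged protein's value as a sign of assembly, even without puncta.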